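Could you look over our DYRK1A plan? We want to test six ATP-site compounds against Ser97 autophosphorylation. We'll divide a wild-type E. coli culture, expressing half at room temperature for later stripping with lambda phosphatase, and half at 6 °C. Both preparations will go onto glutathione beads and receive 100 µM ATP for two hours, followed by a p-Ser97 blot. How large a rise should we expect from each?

Both routes are designed to empty a site, and both assume that an empty site is ready to be filled. For a reaction tied to one stage of a protein's maturation, that needn't hold. Finished material has passed the stage, while material held back indiscriminately may lack a step required to enter it.

Your stripped kinase is too late, because Ser97 is modified during folding and the mature enzyme restores essentially none of it. Your cold kinase is probably too early, since Ser97 appears to require activation-loop tyrosine phosphorylation, which cold may also suppress. Expect essentially no rise from either. You may see the cold preparation shift on the gel, but you will have no window in which to distinguish your compounds.

Drop the phosphatase arm, and change the cold one to Y319E or Y319D, so that an acidic residue imitates the prerequisite. The position matters, as the corresponding Tyr321 mutants aggregate. Use a cold-shock vector, induce with 1 mM IPTG for 24 hours at 6 °C, and keep the purification cold. Before spending any compound, incubate mutant and wild type at 37 °C for two hours, with and without your 100 µM ATP. Proceed once the mutant alone shows a clear gain in p-Ser97.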